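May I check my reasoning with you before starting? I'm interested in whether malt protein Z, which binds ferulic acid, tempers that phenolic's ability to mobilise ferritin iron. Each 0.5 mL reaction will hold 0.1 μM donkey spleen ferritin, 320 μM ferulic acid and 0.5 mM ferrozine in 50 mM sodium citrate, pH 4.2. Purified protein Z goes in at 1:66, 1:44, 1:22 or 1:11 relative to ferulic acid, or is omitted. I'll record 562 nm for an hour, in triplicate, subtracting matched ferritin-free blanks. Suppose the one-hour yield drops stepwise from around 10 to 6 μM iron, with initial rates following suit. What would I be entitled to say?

Let me start with the size of the signal. Ferrozine's iron complex absorbs at about 28,000 per molar per centimetre, so 10 and 6 μM correspond to roughly 0.28 and 0.17 in a 1 cm path. That difference is easy to measure, and your matched blanks remove background colour and any iron brought in with the protein.

Could the iron be released as usual but hidden from ferrozine? Citrate does bind iron, and may affect the absolute yield, but it is at 50 mM in every tube, so it can't create a trend that follows protein Z. It also holds the pH steady as protein is added.

That leaves the protein itself. Your ratios work out to about 5, 7, 15 and 29 μM, so there is enough to hold the missing 4 μM iron in principle. But it would have to keep ferrous iron away from 500 μM ferrozine, a very strong chelator in fiftyfold excess over the iron. Protein Z is a serpin, not a specialised iron carrier, and at pH 4.2 its histidines are protonated and its carboxylates are feeble competitors. Nor could it plausibly soak up enough ferrozine to make that limiting, since 10 μM iron needs only 30 μM. So I would take the lower colour as less iron released.

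As for how to word it, one binding site per protein would remove at most 9% of the ferulic acid, against a 40% fall in yield. Binding may contribute, but these measurements don't identify the mechanism.

Provided the steps exceed your triplicate scatter, you can say that protein Z reduces both the initial rate and the one-hour yield of iron mobilisation from ferritin in the presence of ferulic acid. The effect is dose dependent, reaching about 40% at 1:11 under these conditions.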